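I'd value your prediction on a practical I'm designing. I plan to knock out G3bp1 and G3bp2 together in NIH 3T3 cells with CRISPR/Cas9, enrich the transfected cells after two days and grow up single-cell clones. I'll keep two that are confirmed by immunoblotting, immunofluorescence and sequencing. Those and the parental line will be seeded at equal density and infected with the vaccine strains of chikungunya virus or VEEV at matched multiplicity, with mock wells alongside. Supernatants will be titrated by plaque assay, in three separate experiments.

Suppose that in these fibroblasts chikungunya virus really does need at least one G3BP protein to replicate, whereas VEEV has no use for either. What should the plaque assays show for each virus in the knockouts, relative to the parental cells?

The step most likely to leave an unintended mark is single-cell cloning. NIH 3T3 cultures are heterogeneous, and a clone can differ in growth, interferon responsiveness or surface heparan sulphate, or carry an off-target edit. That could plausibly shift yields severalfold. To mimic loss of an essential replication factor, though, it would have to cut chikungunya yield by orders of magnitude in both clones while sparing another alphavirus. That is unlikely, and VEEV provides a useful check on the cells' general competence.

Transfection and enrichment can also stress cells and induce interferon, but those effects should fade over the weeks of clonal expansion. Losing G3BP impairs stress granule formation, but the cells remain viable, and on your premise VEEV gains nothing from these proteins.

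The plastic and cell surfaces will retain some inoculum, which can form plaques even when nothing has replicated. After washing, this should be small beside a productive infection. A sample taken just after the wash will show you that floor.

You should see chikungunya titres rise by several logs in the parental cells, while both double knockouts give few or no plaques beyond residual input, with no rise over time. VEEV should grow well in all three lines, reaching similar titres give or take modest clonal differences, and the mocks should give no plaques. Titrate on a permissive line such as Vero, and the practical should show the contrast clearly as designed.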